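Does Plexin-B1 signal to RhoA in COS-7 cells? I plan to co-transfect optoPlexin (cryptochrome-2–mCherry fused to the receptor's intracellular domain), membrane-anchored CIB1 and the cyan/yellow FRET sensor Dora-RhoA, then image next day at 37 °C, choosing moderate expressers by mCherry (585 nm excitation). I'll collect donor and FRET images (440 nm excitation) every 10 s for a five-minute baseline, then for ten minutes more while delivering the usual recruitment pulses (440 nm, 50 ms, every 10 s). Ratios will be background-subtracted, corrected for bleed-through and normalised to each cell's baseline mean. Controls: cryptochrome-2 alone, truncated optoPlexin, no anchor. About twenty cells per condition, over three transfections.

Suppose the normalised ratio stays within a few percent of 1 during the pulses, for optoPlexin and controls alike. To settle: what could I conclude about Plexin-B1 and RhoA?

The difficulty is that your sensor and your actuator respond to the same light. Cryptochrome-2 absorbs strongly at 440 nm, binds CIB1 within seconds, and takes several minutes to release it in the dark. Your baseline delivers 440 nm every 10 s, the same wavelength and interval as your recruitment pulses, so activated protein will accumulate from the first frame.

Could the imaging dose be too small to matter? It would have to be far below that of a 50 ms recruitment pulse, and usable donor and FRET images generally need comparable or longer exposures. Recruitment will probably be near its plateau within the first minute or so. Any RhoA response would then develop, and perhaps adapt, during the baseline, and normalising to that period would set the stimulated state to 1. The later pulses would add little. Your controls would be flat because they cannot signal, so they would look just like a working optoPlexin. Selecting cells at 585 nm is safe, provided room and transmitted light are filtered too.

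You therefore could conclude nothing about whether Plexin-B1 activates RhoA, because this flat trace is expected either way. To confirm the problem, image mCherry in dark-kept cells before and during the baseline routine, and look for membrane recruitment before any deliberate pulse. In existing recordings, an early rise from the very first frame, specific to optoPlexin, would be suggestive. For the real experiment, keep cells dark, treat the first rapid donor and FRET pair as time zero, and sample every few seconds thereafter against identically imaged controls. For a true baseline, use a red or far-red RhoA reporter, retagging optoPlexin as needed, or compare dark and illuminated dishes by RhoA-GTP pull-down. Include a known RhoA activator to show that the readout can respond.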